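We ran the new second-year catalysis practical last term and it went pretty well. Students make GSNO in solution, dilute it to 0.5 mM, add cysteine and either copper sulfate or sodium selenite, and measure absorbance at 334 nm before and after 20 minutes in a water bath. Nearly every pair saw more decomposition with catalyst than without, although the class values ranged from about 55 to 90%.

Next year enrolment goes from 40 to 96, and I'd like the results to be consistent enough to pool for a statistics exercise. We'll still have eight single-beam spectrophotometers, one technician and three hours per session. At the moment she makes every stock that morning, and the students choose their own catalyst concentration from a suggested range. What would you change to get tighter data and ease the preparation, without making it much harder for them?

Fix the catalyst concentration first, since letting students choose it is probably your largest source of spread. Use one concentration per catalyst, piloted to give about 50% loss in 20 minutes, because reactions nearing completion hide differences. I would try 1, 5 and 25 µM copper and 0.5, 1 and 3 µM selenite at your current cysteine concentration.

Keep selenite low because, from roughly 10 µM, absorbance at 334 nm can fall and then rise again as secondary products form, making a finished reaction look incomplete at 20 minutes. The threshold depends on your mixture, so scan the pilot reactions every 30 seconds and choose a concentration with no rebound at 334 nm or rise near 480 nm. Students can then keep their two simple readings.

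Have every pair run a cysteine-only control, copper and selenite in duplicate, using one batch of buffer and pipetting volumes of at least 100 µL. They can still make their own GSNO, but should keep it on ice under foil and dilute it to give a starting absorbance of about 0.46 in a 1 cm cell. Start each reaction by adding cysteine, read immediately, and reread exactly 20 minutes later on the same instrument. Use prewarmed buffer and one bath temperature.

Three sessions of 32 students would put two pairs on each spectrophotometer. With starts 90 seconds apart, all twelve tubes are running before the first is due back, leaving time for a repeat. If you can only have two sessions, use three pairs per instrument in separate 30 minute slots.

Your technician can make the buffer, acid, copper sulfate and selenite the week before, and preweigh glutathione, nitrite and cysteine for each session. Those three then only need dissolving, with cysteine done last because it oxidises readily. Issue selenite only as a dilute solution, given its toxicity. If a trial with demonstrators still shows wide scatter, switch to one shared GSNO batch per session, at the cost of students using their own product.

Collect raw absorbances, actual times, pair, instrument and session in a shared spreadsheet. Average the duplicates, giving 48 results per treatment, and have students check for session effects before pooling. If you want to retain some experimental design, let them choose the concentration, within the piloted range, for one extra tube outside the pooled set.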